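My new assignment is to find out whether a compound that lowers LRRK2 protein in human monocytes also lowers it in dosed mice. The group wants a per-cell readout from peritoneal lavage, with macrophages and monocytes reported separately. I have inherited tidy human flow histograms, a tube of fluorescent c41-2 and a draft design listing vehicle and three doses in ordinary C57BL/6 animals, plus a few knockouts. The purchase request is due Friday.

To see a decrease, I need a baseline well above background. Those human histograms don't promise one, because cultured mouse macrophages contain something like five times less LRRK2. My vehicle group could already overlap the knockouts, leaving no room for a drug effect. Another antibody would have just as little to bind.

I'll rewrite the request around the BAC line overexpressing unmutated mouse Lrrk2 from its native promoter, JAX 012466, which puts macrophages near the human range. The knockouts stay, and I'll add some noncarrier littermates.

The evidence behind this is narrow, and I can't assume lavage cells will cooperate. Before dosing, I'll titrate on spleen for the cleanest separation of transgenic and knockout myeloid cells, then try untreated lavage from all three genotypes. If even transgenics stay flat, I'll troubleshoot the stain.

My readout at each dose will be transgenic median minus same-day knockout median, population by population. That measures loss of overexpressed protein, and I'll say so. Any claim about native Lrrk2 will need a blot of sorted cells.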